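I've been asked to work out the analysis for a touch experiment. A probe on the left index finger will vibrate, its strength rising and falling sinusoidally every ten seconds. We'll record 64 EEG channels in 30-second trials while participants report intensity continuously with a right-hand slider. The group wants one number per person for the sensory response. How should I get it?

Two things will be happening on one cycle, and I'm meant to measure only one. Any total that responds to both will be too large, especially if my target is the smaller part. Enzyme chemists meet this when they count all activity lost from a solution as enzyme bound to a carrier, although shaking with the carrier also inactivates some that never binds.

My tempting total is the customary sum of the fundamental and its harmonics. It would collect activity from reporting along with activity from feeling, so a diligent rater might look unusually sensitive. With slow sound, rating is known to be able to raise the harmonics while leaving the fundamental much the same. I can only suspect that for vibration.

So I'll request matching runs with no rating. I'll inspect the waveforms for brief responses that recur each cycle and remove them identically in both conditions. My number will be log power at 0.1 Hz minus the mean of the two adjacent bins. A harmonic gets in only if it survives without rating, and I'll estimate it from those runs. Slow sound can lack a fundamental after cleaning, and vibration might too, so I'll require scores above zero across participants and phase coherence above chance before handing anything over.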